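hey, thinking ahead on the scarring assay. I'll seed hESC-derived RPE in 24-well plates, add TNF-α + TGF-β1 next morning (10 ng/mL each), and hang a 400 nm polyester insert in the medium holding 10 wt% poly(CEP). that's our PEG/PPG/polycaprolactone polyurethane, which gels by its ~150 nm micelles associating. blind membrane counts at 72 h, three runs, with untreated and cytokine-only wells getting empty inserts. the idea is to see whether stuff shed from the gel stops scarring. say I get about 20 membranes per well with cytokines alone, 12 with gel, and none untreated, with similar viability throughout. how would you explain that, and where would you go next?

I'd first check whether polymer can get out. A 150 nm micelle fits through a 400 nm pore, though with several-fold hindrance, and crosses a 10 µm filter in minutes. Assuming 100 µL of gel, I have 10 mg of polymer, so shedding just 1% into about 1 mL gives 0.01 wt%. Rough diffusion estimates put that within reach over 72 hours even with a low-porosity insert, and free chains cross faster. Erosion and pore density will set the dose, but complete retention looks unlikely.

Then I wonder about traffic the other way, since only about 10 ng of each cytokine is present and empty inserts don't control for the gel absorbing it. Simple equilibration would lower concentrations by roughly 10%, too little to matter at a dose usually near saturation. Depletion would need strong binding, which PEG-covered micelles tend to resist. Signalling also starts within an hour, whereas draining the well through the filter would take many hours to days. That makes it the less likely explanation.

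So I'd read 20 falling to 12 as roughly 40% suppression of cytokine-induced scarring, most likely by shed polymer, with similar viability arguing against cell killing. It wouldn't yet show that intact micelles are the active form. Next I'd measure polymer and both cytokines in the lower chamber, then test gel-conditioned medium with fresh cytokines and a polymer dose series without inserts. If those reproduce the protection, I'd follow labelled polymer uptake, α-SMA, fibronectin and SMAD2/3 phosphorylation to find where it acts.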